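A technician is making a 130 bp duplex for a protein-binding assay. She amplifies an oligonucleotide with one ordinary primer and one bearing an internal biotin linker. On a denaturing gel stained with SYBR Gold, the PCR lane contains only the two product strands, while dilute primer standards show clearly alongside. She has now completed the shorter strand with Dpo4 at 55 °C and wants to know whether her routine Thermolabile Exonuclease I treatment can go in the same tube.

Primer dimers can form only from primers that PCR has left unused. Each new strand consumes one primer, so the free primer remaining equals the amount supplied minus the amount incorporated.

When that remainder is appreciable, lowering the temperature to 37 °C stabilizes weak pairing between primers. Dpo4 and dNTPs can then convert the pairs into duplexes that a single-strand exonuclease leaves behind. Such a sample needs purifying before digestion.

Here, a stain sensitive enough to reveal dilute standards finds no primer in the PCR lane. The starting material for dimers is essentially exhausted, and an additional column would only cost product. She should therefore digest in the same tube.

She cools the reaction, adds 0.5 µl of the exonuclease per 100 µl, and incubates at 37 °C for 4 minutes. The sample waits on ice before 1 minute at 80 °C. She then column-purifies with two washes, elutes in 10 mM Tris-HCl, pH 8.0, and confirms the product on native and denaturing gels as usual.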